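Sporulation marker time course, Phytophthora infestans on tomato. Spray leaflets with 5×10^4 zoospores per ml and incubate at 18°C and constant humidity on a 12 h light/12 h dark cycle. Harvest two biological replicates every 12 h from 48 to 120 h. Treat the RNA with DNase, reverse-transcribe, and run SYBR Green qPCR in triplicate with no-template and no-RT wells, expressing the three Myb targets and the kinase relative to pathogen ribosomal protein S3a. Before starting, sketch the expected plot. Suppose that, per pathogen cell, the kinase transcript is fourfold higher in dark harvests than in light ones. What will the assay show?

Pathogen biomass rises greatly between 48 and 120 h, so the raw signal from any pathogen transcript will tend to climb. Dividing by pathogen S3a removes most of that increase, along with differences in RNA input, and leaves an approximate measure of expression per pathogen cell. Sampling every 12 h gives seven harvests that alternate between the two phases of the light cycle.

The ratio depends on S3a as well as the kinase, so could a daily rhythm in S3a distort the plot? To erase the pattern, S3a would have to rise about fourfold in the dark too, and to reverse it, it would have to rise further still. That is a very large swing for an abundant ribosomal protein transcript, averaged over hyphae of mixed ages at constant temperature and humidity. A modest change is possible, but it would only alter the height of the peaks. If S3a dipped in the dark as growth gave way to sporulation, the peaks would be somewhat taller. Nothing here suggests a change large enough to alter the shape.

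With efficient amplification, a fourfold difference corresponds to two PCR cycles, well above the few tenths of a cycle typical of technical triplicates. Two biological replicates will give only a rough estimate of the amplitude, but the alternation repeats over three days and should be easy to see. The earliest points may be noisier because there is little pathogen RNA. The kinase's behaviour does not tell us what the three Myb curves will look like.

Sketch a zigzag with a 24 h period. The assay will show normalized kinase expression about fourfold higher at dark harvests than at light harvests, with its ΔCt (kinase minus S3a) about two cycles lower in the dark.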